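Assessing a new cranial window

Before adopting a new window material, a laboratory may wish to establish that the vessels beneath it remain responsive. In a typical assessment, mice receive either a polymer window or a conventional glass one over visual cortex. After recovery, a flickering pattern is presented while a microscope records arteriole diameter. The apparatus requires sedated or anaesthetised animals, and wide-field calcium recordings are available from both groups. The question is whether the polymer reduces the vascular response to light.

The most consequential choice is the drug that keeps the animal still. Chlorprothixene is tempting because it is familiar from calcium imaging and isoflurane is a known vasodilator. However, it can nearly eliminate evoked arteriolar dilation while wide-field neuronal activity appears normal. Both groups could then give flat traces, and a harmful window would pass as equivalent to glass. Prolonging the stimulus should not be expected to help.

Isoflurane at about 1% causes little resting dilation and preserves or enlarges the evoked response, although it arrives later. Above roughly 1.5%, responses reportedly shrink, probably because the vessels are already widened.

1. Induce briefly and maintain about 1% isoflurane in both groups, monitoring anaesthetic depth. Leave out chlorprothixene premedication, whose vascular action may persist in combination.
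2. Allow resting diameter to stabilise.
3. Map the responsive region and separate arteries from veins, for instance by dual-wavelength intrinsic imaging.
4. Select vessels of comparable depth and width. Arteries wider than 50 µm are delayed most.
5. Run anaesthetised pilots to fix stimulus duration, trial spacing and the peak search window. Timings borrowed from awake animals may miss the peak.
6. Interleave flicker and blank trials, and average each type separately.
7. Compute dilation as 100 × (peak diameter − baseline diameter) / baseline diameter. Compare windows on this value, also reporting baseline diameter, onset and peak time.

The evidence on chlorprothixene is limited to intraperitoneal dosing and mouse auditory cortex, and laboratories do not all agree. Before relying on this procedure in visual cortex, confirm that dilation under glass clearly exceeds blank-trial variation. Weak responses in enlarged vessels point to excess isoflurane. Unusually still vessels with intact calcium signals point to vascular drug suppression.

Even light isoflurane dampens responses in neuronal cell bodies and loosens their relationship with blood volume. Questions about normal coupling are better answered in awake animals.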